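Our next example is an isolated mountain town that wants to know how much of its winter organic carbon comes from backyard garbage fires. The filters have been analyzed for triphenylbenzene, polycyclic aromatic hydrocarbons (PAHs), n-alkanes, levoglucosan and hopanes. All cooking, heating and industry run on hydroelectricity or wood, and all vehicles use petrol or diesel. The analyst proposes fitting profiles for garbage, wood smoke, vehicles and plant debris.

Should she add a gas profile? Where natural gas or LPG is burned, leaving it out can push its PAHs onto garbage and raise that estimate substantially, even with triphenylbenzene fitted and the diagnostics looking fine. But look at this town's fuels. Nobody burns gas, so there are no gas PAHs to misassign, and her source list is appropriate. She should run the chemical mass balance as proposed, make the ordinary residual and profile checks, and divide garbage organic carbon by the measured total.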